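PROFUMO is meant to separate resting brain scans into overlapping networks. The user sets their number beforehand. Choose few, and connections become denser and less consistent between people, probably because distinct signals must share one time course. The remedy starts with comparing small and large fits. More generally, when a fit cannot revise its structure, that structure's faults surface in its estimates.

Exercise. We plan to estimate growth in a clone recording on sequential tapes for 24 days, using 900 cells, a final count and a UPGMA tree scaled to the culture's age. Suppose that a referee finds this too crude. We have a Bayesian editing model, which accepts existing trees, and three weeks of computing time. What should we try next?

Solution. The tempting upgrade keeps the branching order and recalculates its dates, leaving one guess beyond correction while everything else bends around it. That order corresponds to the network number, and the dates to the connections. Misplaced cells probably drag divisions towards the start, imitating rapid expansion. Although evidence is thin, re-dating a fixed UPGMA topology can more than double the growth estimate, making the upgrade worse than the original.

There are too many possible trees to compare by hand, so infer topology and times jointly, with the origin at day 24. Allow about two weeks. If that fails, keep the rescaled tree. Either way, estimate the sampling fraction, since imposing the counted value can bias growth, and check exp(24r), where r is net growth, against the count.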